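Laser capture is meant to cut chosen cells out of a tissue section. Users often expect its ethanol and xylene steps to erase fluorescent cell outlines, and settle for nuclear labels. Soluble reporters do disappear, probably through leakage, but reporters fused to proteins spanning the membrane several times still outline neurons. A signal's fate can thus depend on what it is attached to.

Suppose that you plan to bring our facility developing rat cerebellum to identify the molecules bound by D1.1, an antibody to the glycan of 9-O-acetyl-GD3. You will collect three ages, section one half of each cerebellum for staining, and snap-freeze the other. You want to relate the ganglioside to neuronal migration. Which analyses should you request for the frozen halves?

The glycan, like the fluorescent reporter, may have more than one kind of carrier. A small lipid is not expected among the bands on a protein blot, but similar sugars bonded to proteins could be. Ordering lipid work alone would miss them, and could lead you to map ganglioside where some of the stain marks protein. Unlike a reporter's anchor, these carriers aren't chosen by you and must be identified.

We recommend a Western blot because protein-bound 9-O-acetyl sialic acid can endure SDS-PAGE and transfer. In pre-B leukemia, D1.1 detects many bands, including one near 100 kDa attributed to sialylated nucleolin and one near 75 kDa, so staining cannot be assigned wholly to ganglioside. Cerebellum needs its own test. Submit a lysate in 1% Triton X-100 at pH 7.4, which we will blot with positive and secondary-only controls, identifying candidate bands by mass spectrometry. Reserve tissue for lipid extraction and thin-layer immuno-overlay, with no alkaline step.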